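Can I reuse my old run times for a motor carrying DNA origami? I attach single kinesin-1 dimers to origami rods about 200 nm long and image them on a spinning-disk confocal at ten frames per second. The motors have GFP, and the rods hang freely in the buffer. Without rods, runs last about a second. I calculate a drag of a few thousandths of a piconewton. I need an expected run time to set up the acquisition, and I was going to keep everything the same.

Best answer: The usual reasoning is that negligible drag means unchanged runs, but that only covers how often the motor lets go. Your camera records when it leaves. A rod that size slows the diffusion of a detached motor, giving it longer to grab the microtubule again. Diffusing a distance x takes about x²/(2D), where D is the diffusion coefficient. Over tens of nanometers that is around a millisecond or less, so you would see consecutive runs as one.

I would plan for about 1.5 seconds. Kinesin-1 trailing 3 kb of DNA can run roughly 35-50% longer than it does alone. The evidence is limited, rebinding is the inferred explanation, and origami may differ, so measure your own factor.

1. Choose movie lengths, illumination, and microtubule lengths that would capture the longest runs even if the mean doubled.

2. Put a second color on the rods and score runs with both colors separately. This matters most, because many motors may have no rod, and pooling would dilute the effect. Those motors also give you a control in the same chamber.

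3. Fit both groups using the same minimum duration. Resample the runs in each group and refit to get a bootstrap interval for R, the mean with rods divided by the mean without.

4. Calculate p = 1 − 1/R, the probability that the rod turns an escape into an unseen rebinding. This assumes brief gaps and an unchanged intrinsic detachment rate. Merged runs are still exponential, so a clean fit does not rule them out.

5. Confirm that speeds match and that rods alone do not stick to microtubules. Smaller rods or higher salt should reduce R if rebinding is responsible.

If you later anchor the rods and let the motors pull, drop the factor. Tension snaps a detached motor backward, producing a slip that you can score if it exceeds your spatial resolution.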